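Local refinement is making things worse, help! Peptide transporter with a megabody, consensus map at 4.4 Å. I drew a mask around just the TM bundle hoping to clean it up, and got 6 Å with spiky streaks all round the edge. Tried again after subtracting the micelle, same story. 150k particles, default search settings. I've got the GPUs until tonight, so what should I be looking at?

My best bet is that the bundle alone has too little signal to align, so the default searches let particles drift from good poses and fit noise. Spikes at the mask edge are typical of that overfitting, and a tight mask makes it worse. Subtracting the micelle adds no protein signal, so it wouldn't rescue this.

Go back to the consensus poses and unsubtracted particles. Make a mask covering the transporter plus the nanobody portion of the megabody, leaving out the floppy scaffold. Build it from a map filtered to 12–15 Å, dilate by about 5 Å and add a soft edge of 12–20 Å. Check whether your software wants those in pixels.

Then restrain the search. In cryoSPARC, turn on the Gaussian pose and shift priors, starting at about 3 degrees and 2 Å, and keep non-uniform regularization on. Put the fulcrum at the mask center and use an initial low-pass of about 8 Å. In RELION, start with local searches at 1.8 degree sampling and use Blush if you have it.

Run three jobs with those settings, using the new mask, a generous whole-particle mask and a softened bundle mask. If all three recover, the search or mask edge was responsible. If only the larger masks work, you need the extra mass. Kill any job that grows streaks, and judge by helix continuity and side chains as well as FSC.

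If none beats 4.4 Å, mixed conformations or poor particles are the next suspects. Spend the afternoon on 3D classification without alignment, using four to six classes and a soft transporter mask. Alongside it, run heterogeneous refinement against your consensus and two or three junk volumes. Take the best subset through non-uniform refinement, since 60k good particles can beat 150k mixed ones.

Save the last couple of hours for that final run. If it still stalls, keep the consensus map, as you probably need more particles or a stiffer complex.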